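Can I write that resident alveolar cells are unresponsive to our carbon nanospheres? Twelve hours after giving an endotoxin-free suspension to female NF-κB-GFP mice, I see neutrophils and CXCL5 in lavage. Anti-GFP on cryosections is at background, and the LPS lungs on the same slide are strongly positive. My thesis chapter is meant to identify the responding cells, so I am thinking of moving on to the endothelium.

No, those cells are still candidates. Your lavage shows that something responded, and a stimulus this gentle can leave all cell types unstained, endothelium included. LPS is too powerful to validate that negative.

Repeat the exposure, in wild-type mice if convenient, and isolate type II cells and macrophages without contaminating neutrophils. Use qPCR to compare Cxcl5, Cxcl1, Tnf, Nfkbia and Nfkbiz with the same fractions from vehicle animals, after reference-gene normalisation. Name as responders the populations where several transcripts increase across four or more independent preparations. They do not have to show GFP.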